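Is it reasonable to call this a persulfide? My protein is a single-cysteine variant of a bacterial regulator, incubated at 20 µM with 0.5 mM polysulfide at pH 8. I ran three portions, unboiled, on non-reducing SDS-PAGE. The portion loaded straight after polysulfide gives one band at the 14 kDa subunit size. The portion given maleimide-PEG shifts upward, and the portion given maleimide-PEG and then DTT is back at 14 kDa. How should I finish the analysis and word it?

Yes, that supports a persulfide or a longer sulfur chain. This pattern can mislead when polysulfide has joined subunits into a covalent dimer, because labeling can break the bridge and leave PEGylated monomer. Your portion loaded straight after polysulfide is already monomeric, so that concern does not apply. With only one cysteine, a bridge within the subunit is also impossible. You can proceed with the standard interpretation.

1. Check that reversal depends on polysulfide. Prepare reduced protein with 1 mM DTT for 15 minutes at 30 °C, label it with 5 mM maleimide-PEG so that label exceeds the thiols present, and give half of it excess DTT. The shift should remain, because DTT does not release PEG from an ordinary cysteine.

2. Check that the label is on cysteine. Take a cysteine-free variant through the same polysulfide and labeling steps. It should not shift.

3. Run these controls beside your three portions, again without boiling or reductant in the loading buffer, so that readers can compare the bands directly.

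4. Measure the intact mass of treated protein with and without iodoacetamide, using reduced protein as the reference. Each extra sulfur adds 32 Da and alkylation adds 57 Da. An alkylated plain thiol therefore appears at +57 Da, a trapped persulfide at +89 Da, and a trapped chain with two extra sulfurs at +121 Da. This step determines chain length, which the gel cannot resolve.

5. Match the wording to the evidence. If the gel controls behave as expected, write, "The polysulfide-treated protein migrated as a monomer and formed a DTT-reversible PEG adduct, supporting a persulfide or longer sulfur chain on its sole cysteine." If you also find the +89 Da species, add that a persulfide was trapped with iodoacetamide.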